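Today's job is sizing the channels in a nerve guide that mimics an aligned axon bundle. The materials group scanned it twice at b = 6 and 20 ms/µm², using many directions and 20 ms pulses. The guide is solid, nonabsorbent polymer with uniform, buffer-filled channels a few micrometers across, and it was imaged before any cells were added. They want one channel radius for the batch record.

Establishing what holds the water comes first, and here only the channels do. With glia present, their processes could inflate spherical-mean and spherical-variance radii unequally, and I would compare the two however well the scans repeated. This guide has no cells, so the standard mean-based estimate will do.

I multiply each shell's normalized directional average by √b to obtain y, then use r⁴ = ln(y₁/y₂)/(κ₂ − κ₁). Here κ = 7γ²G²δ/(48D₀) combines the gyromagnetic ratio, gradient strength, pulse length and buffer diffusivity. That radius goes in the record, with the rescan indicating precision.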